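Average coverage barely moves when uncertain calls are removed from nanopore DNA methylation data. Yet many promoter sites then fall below the required number of calls, probably because nearly every read is ambiguous there. The losses seem to favour unmethylated sites, so the remaining map may look too methylated.

In computational drug screening, receptor models are often kept only if they hold a reference compound as its crystal structure does. This can eliminate the best model, whose unusual pocket possibly suits other compounds better. Both filters concentrate their mistakes in one kind of valid candidate, which then goes unexamined.

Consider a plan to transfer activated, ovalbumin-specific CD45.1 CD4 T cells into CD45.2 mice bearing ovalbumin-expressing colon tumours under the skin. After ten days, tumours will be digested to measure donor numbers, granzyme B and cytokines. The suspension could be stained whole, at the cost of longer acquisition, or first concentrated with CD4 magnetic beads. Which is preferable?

The beads correspond to the confidence filter and the required pose: any donor without the expected property is removed. Unlike rejected data, however, discarded cells cannot be recovered by reanalysis.

There is reason to suspect that such donors exist. In melanoma lung metastases, activated tumour-specific CD4 T cells can yield a large CD4-negative population within a week, with more granzyme and killing activity but less cytokine co-production. Selecting on CD4 there understates numbers and cytotoxicity and inflates polyfunctionality. That evidence covers one receptor specificity, so the colon model needs its own check.

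Stain the whole suspension. Gate live singlets and then CD45.1, drawing the boundary from tumour-bearing mice that received no cells. Next, measure the CD4-negative fraction, f, among unstimulated donors. The true total is the CD4-positive count divided by (1 − f), which shows what selection would have cost. Report granzyme and cytokines for all donors and for each subset.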